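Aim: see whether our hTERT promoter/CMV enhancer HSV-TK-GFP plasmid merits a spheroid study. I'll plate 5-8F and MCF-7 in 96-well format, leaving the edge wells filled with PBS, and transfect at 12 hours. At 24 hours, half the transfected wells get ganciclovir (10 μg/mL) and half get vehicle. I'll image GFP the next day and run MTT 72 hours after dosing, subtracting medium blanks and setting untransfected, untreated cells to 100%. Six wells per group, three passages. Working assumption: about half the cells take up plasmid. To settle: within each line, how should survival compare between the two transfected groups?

The two transfected groups share the plasmid, reagent exposure and GFP burden, and their common untransfected reference cancels when one is divided by the other. What might not cancel is kinase-independent ganciclovir toxicity in cells still stressed by transfection. However, 10 μg/mL is about 40 μM, and human kinases phosphorylate the drug poorly, so substantial inhibition of such lines generally takes hundreds of micromolar. Transfection would have to sensitise them severalfold to mimic suicide-gene killing, which is unlikely. GFP-only transfectants with and without drug would measure any small contribution.

Incomplete uptake could also limit the effect, because cells without plasmid keep growing. Yet both lines are telomerase-positive and should drive the promoter, and 72 hours allows roughly two or three divisions in which activated ganciclovir can damage DNA. Killing or arresting most of the expressing half would be readily visible by MTT. Transfer of phosphorylated drug through gap junctions could add bystander killing, although MCF-7 cells are poorly coupled and the comparison does not depend on it.

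Within each line, survival should therefore be clearly lower with ganciclovir than with vehicle. A rough expectation is 50 to 75% of the transfected vehicle signal, or less with effective bystander killing. The vehicle group may itself fall below 100% through transfection toxicity, so the ratio between the transfected groups is the figure to use. A reduction of this size, with GFP confirming expression, would justify the spheroid study.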